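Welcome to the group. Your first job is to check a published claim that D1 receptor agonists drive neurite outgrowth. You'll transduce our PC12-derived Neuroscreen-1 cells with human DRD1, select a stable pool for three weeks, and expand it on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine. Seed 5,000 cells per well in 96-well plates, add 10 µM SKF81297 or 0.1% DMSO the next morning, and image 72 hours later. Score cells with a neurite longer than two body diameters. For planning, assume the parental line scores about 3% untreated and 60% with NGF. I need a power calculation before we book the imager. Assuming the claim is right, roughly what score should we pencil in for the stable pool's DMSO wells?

The obvious entry is the parental 3%, which holds only if adding the receptor leaves untreated cells unchanged. DMSO at 0.1% should do little, and collagen and serum are ordinary conditions for this line. Transduction and selection alone are also unlikely to produce many neurites longer than two body diameters.

However, PC12 cells synthesize, store and release dopamine, and a derivative is likely to retain that ability. Once they express DRD1, they carry a receptor for their own secretion. They could encounter it throughout selection and expansion, and again during 72 hours in unchanged medium. Overexpressed D1 receptors can also raise cAMP without ligand. If D1 signaling drives outgrowth, as the calculation is to assume, the DMSO wells are at real risk of being partly stimulated already.

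Several things could limit that effect. Dopamine oxidizes in medium, and 5,000 cells condition a well only modestly, but release is continuous and occurs beside the receptors, while constitutive signaling is unaffected by dilution. Replating strips existing neurites, but three days allows regrowth. Three weeks of selection could desensitize the pathway and favor low expressers, since differentiating cells divide more slowly. That argues for a baseline well below the 60% seen with NGF, although it does not assure a return to 3%, and it could also shrink the response to SKF81297.

The stated facts cannot fix the balance between these effects. An elevated baseline is nevertheless the more defensible planning assumption, and using 3% risks overstating the available window and booking too few wells.

Pencil in about 20% for the stable pool's DMSO wells. This is a judgment with moderate confidence in the direction and low confidence in the size, with roughly 5% to 40% plausible. Before fixing the imager booking, score a few DMSO wells of the selected pool beside parental cells at 72 hours, and put the measured mean and variation between wells into the power calculation.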